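How can something be present and still measure as nothing? Immunologists meet this with the protein LRRK2. An antibody stain that reveals it in human immune cells may show no difference between ordinary mouse cells and those lacking the gene, probably because mice make less of it.

Neurobiologists meet it when growing embryonic neurons on stripes of a guidance protein. One cell type avoids the stripes while another seems indifferent, until a coating five times stronger makes it accumulate there. In both fields, a test adequate for one subject misses a subtler one.

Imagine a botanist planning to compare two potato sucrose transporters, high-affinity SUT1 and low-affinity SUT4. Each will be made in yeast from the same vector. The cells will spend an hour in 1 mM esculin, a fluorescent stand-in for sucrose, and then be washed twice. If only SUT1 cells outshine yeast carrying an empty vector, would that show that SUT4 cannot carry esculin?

The verdict would rest on a single test strength, and anything needing more can vanish into the background. SUT1 is the counterpart of the human cells and the repelled neurons. SUT4 may be the overlooked partner, about to be denied an ability that it has.

The neurons offer the better guide to a remedy. Mouse cells are probably short of the protein itself, whereas SUT4 is probably short of bound cargo, which the experimenter can supply.

At 1 mM esculin, working SUT4 can look exactly like no transporter, while 8 mM at pH 5 can reveal it. Because experience varies among laboratories, our botanist should run both concentrations, each with its own empty-vector control. She should then challenge any new signal with 20 mM sucrose. If the glow reflects the transporter, competing sucrose should dim it by nearly half, while glucose or sorbitol should make little difference.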